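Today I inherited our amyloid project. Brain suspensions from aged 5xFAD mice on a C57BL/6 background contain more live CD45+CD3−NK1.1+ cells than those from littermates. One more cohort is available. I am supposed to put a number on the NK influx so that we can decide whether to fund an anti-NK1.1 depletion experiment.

First I need to know whose NK1.1 this is. Microglia and CD45-high F4/80+ myeloid cells can be positive in symptomatic SOD1-G93A cord, and induction of microglial Klrb1c argues against mere antibody sticking. Our excess might therefore contain no extra lymphoid cells. That evidence is thin and contested, so I must test it in amyloid brain.

I'll add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a, and assign lineage before reading NK1.1. Microglia are CD45-intermediate CX3CR1+, macrophages are CD45-high with CX3CR1 or F4/80, and candidate lymphocytes lack both markers. My NK count will be nonmyeloid CD3−NK1.1+NKp46+CD49b+CD49a− cells, including CD11b+ ones.

For each compartment, I'll multiply its total count by its NK1.1+ fraction, judged against its own background. Its disease-minus-control difference, divided by the total difference, gives its share of the increase. I'll also measure Klrb1c in sorted microglia and stain sections for NKp46 alongside spleen.

The depletion can wait for those answers. The antibody might affect myeloid cells too, so a benefit would not by itself implicate NK cells.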